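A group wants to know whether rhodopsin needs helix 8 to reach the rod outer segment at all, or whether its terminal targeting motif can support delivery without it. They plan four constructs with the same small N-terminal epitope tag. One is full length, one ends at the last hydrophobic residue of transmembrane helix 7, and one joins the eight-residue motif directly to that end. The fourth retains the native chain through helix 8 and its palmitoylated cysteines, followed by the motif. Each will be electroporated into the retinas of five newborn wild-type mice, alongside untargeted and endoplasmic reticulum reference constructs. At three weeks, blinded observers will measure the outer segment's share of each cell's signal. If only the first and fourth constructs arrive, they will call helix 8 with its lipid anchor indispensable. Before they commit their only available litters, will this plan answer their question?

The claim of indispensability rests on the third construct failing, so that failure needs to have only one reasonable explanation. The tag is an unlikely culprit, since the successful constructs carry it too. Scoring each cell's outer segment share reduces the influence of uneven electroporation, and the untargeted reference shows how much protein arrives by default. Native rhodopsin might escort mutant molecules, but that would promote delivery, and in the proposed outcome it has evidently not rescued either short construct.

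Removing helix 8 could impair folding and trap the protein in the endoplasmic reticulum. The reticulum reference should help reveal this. It would not show that losing helix 8 was the cause, however. What else disappears in a cut at the last hydrophobic residue? Transmembrane helices usually have lysines or arginines just beyond their cytoplasmic ends, which help seat them according to the positive-inside rule. Rhodopsin has a lysine there, and both short constructs lose it while both long ones keep it. A poorly seated helix 7 could hold the protein in the reticulum, where even a functional targeting motif would have no chance to act. Only the first and fourth constructs would arrive, although one residue might have been enough to permit some delivery.

That argument cannot say how much delivery the lysine would restore, but it means the plan cannot establish indispensability. The group should add two constructs, the truncation with that lysine alone and with the lysine followed by the motif, even if this leaves three or four pups per construct. Arrival only when lysine and motif are both present would indicate that the junction had masked the motif. Since native rhodopsin could escort a rescued protein, any claim of delivery without helix 8 should be limited to wild-type rods.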